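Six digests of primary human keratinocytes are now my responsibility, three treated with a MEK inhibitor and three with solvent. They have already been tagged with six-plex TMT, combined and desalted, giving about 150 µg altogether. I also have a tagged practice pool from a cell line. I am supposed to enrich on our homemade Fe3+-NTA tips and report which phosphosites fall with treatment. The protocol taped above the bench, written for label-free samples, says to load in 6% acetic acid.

The tags are already on, so I cannot trust that loading step. TMT phosphopeptides can wash straight through at 6%, and switching to TiO2 would not guarantee their capture either. I might never notice, since every channel would lose the same share and the eluate could still look pure.

I will make 0.5% acetic acid instead: 250 µL of glacial acid, water to 50 mL, no acetonitrile, pH about 3. That serves for equilibrating, dissolving and loading. Once the peptides are bound, I will wash with 1% trifluoroacetic acid in 80% acetonitrile, rinse with loading buffer, elute with 200 mM ammonium dihydrogen phosphate and desalt.

The practice pool goes first, half in each loading buffer, because 0.5% is not known to be ideal and I have no recovery figure to borrow. I will keep everything that drains through, dry and desalt it, and recapture it at 0.5%. Dividing each peptide's first-eluate area by its total across both eluates gives a best-case recovery. I want that number before I commit the keratinocytes.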